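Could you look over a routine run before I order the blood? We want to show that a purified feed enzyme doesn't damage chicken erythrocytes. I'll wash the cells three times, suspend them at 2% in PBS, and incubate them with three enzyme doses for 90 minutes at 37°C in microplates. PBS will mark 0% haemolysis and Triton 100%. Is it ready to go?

Your only zero involves keeping cells warm in unfamiliar surroundings, which may do something to them. When a control causes the outcome by a route of its own, subtracting it shrinks or even reverses the real effect. Leukaemia researchers meet this with PIR3.5, an "inactive" control compound that, for unknown reasons, kills some cell lines more readily than the inhibitor it accompanies.

Washed red cells can lyse in plain PBS, and protein can reduce that lysis, probably by coating surfaces and membranes. I suspect this applies to chicken cells, though I can't give you a size. If so, you could clear a mildly lytic enzyme.

Before running it, add bovine serum albumin (BSA) in the enzyme's buffer, matched in molarity at all three doses, and take a time-zero supernatant to see how much background develops. Make BSA your 0%. Keep the PBS wells, since a reading above BSA would confirm that they are an unsuitable zero, and don't report "same as PBS" as "no haemolysis".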